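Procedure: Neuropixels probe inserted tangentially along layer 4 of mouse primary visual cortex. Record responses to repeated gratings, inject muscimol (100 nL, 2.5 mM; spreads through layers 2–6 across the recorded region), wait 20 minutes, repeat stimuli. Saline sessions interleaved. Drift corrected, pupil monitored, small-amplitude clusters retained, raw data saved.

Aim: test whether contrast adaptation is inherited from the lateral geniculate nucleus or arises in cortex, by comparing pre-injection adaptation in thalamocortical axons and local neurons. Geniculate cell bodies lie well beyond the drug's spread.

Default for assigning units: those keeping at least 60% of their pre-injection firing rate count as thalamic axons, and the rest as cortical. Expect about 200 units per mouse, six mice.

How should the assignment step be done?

The idea is that muscimol silences cortical cell bodies while thalamic axons keep carrying spikes generated far away, so let's see what could break that. Drift could make a unit vanish, but you correct for it. Arousal and elapsed time could change rates, but you have pupil measurements and saline sessions. Axonal spikes are small, and you've kept the small clusters. The drug also covers the recorded region, so I'd expect local neurons to fall nearly silent.

Now, the 60% rule also needs geniculate cells to keep firing at roughly their old rate. The drug doesn't reach them, but it does reach layer 6, and layer 6 projects back to the geniculate, both directly and through the inhibitory reticular nucleus. So you're removing feedback from the very cells whose axons you're recording. Some could speed up and others slow down, and saline won't reproduce that. A real thalamic axon going from 10 spikes per second to 5 would be called cortical, though results are mixed on whether silencing cortex causes drops that large.

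Would that just be a little noise? I don't think we can assume so. The axons you lose would be those most dependent on cortical support, and they may well adapt differently. Your thalamic group would be enriched for feedback-insensitive axons, and the rest would contaminate the cortical group. That could create or hide the difference you're testing. Comparing only pre-injection responses doesn't rescue it, since the labels come from after the injection, and 1,200 units won't average away a selection bias.

Lowering the cutoff would help, but then any incompletely silenced neuron could pass as an axon. We need evidence that doesn't depend on rate, and you have the raw data. Axonal units should show a very brief, often triphasic spike, possibly with propagation across channels or a slower trailing synaptic field. Width alone won't do, because fast-spiking interneurons are narrow too.

So I'd replace the 60% rule with classification by the pre-injection multichannel waveform, using muscimol as confirmation. Call a unit thalamic if it has an axonal waveform and keeps clear stimulus-locked spiking, even at a much lower rate. Call it cortical if it has a somatic waveform and is essentially silenced. Fix those criteria blind to adaptation, and leave units with conflicting evidence unassigned.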